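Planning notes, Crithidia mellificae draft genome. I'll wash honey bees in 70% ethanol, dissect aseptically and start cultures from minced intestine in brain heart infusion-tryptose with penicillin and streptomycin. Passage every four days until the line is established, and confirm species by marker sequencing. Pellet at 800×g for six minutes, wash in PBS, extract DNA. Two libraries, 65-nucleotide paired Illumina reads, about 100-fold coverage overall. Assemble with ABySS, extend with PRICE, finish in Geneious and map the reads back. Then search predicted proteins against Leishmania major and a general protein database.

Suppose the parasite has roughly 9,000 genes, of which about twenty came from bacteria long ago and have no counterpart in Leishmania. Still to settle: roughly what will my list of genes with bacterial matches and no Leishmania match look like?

My cultures start from gut, so I should ask whether bacterial DNA could reach the assembly. A single bacterial genome would add a few thousand genes and swamp my twenty. With a parasite genome of roughly 30 Mb at 100-fold coverage, a 3 Mb bacterium would reach tenfold coverage at about 1% of the reads. That requires roughly one bacterium for every five diploid parasites in the final pellet, although scraps could assemble at somewhat lower levels.

Is that likely here? The ethanol only cleans the bee's surface, but repeated passage in penicillin and streptomycin kills susceptible bacteria and dilutes away anything that isn't multiplying. A resistant survivor in such rich broth would usually become obvious as I checked the cultures. The gentle spin and wash also favour flagellates over free bacteria. An endosymbiont would escape these steps, but this species is not among the known symbiont-bearing trypanosomatids. Substantial carryover therefore seems unlikely, and mapping the reads back should expose it as separate contigs with unusual depth and only bacterial genes.

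The search itself could add some entries. An ancestral gene lost from Leishmania major may still match bacteria, as many conserved enzymes do. That matters if I count every weak hit, but such genes should usually match other eukaryotes better in the general database, so I can separate them.

I expect a short list, roughly twenty to a few dozen genes with best matches to bacteria, containing most of the twenty real acquisitions. A few may be missed through fragmentation or divergence, and a few extras may reflect loss in Leishmania. The real ones should have ordinary nuclear coverage, parasite-like codon usage, trypanosomatid neighbours and only moderate similarity to assorted bacteria. I can proceed as planned.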